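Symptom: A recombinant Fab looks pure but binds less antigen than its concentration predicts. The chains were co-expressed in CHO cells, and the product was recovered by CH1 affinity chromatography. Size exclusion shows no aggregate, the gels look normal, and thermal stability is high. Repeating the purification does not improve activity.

Possible cause: Part of the protein may be Fd (VH-CH1) homodimer, which adds absorbance but is not expected to bind antigen. Certain heavy chains evade retention by BiP and are exported joined to each other. Their resin binding, size, disulfide linkage and melting resemble those of Fab, so normal quality checks cannot exclude them.

Diagnosis: Obtain an intact LC-MS spectrum without reduction. Match it against Fd–light, Fd–Fd and light–light masses, deducting 2 Da per disulfide and including modifications. Merely detecting both reduced chains leaves a mixture possible. If only Fab and Fd dimer appear, determine the calibrated molar Fd:light ratio, R, and calculate the dimer fraction as (R−1)/(R+1). A heavy-chain-only transfection can supply a reference standard.

Remedy: Repeat the expression with more light-chain plasmid, trying a fivefold excess. Light-chain affinity capture should rescue existing stock, although this is unproven. Confirm either fix by intact mass and binding. The problem depends on sequence, so investigate other causes if no dimer is found.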